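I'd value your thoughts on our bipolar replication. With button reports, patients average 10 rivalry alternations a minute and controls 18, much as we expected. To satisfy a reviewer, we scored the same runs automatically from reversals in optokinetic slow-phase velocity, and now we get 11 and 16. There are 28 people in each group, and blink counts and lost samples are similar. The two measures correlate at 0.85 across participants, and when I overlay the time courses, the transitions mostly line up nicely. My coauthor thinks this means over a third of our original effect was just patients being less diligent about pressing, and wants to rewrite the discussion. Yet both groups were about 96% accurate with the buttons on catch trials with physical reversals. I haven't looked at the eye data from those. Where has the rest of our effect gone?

My best bet is that the eye scoring compresses the gap, even at a correlation of 0.85. False reversals add about equally to everyone, while misses cost fast alternators most. Catching 63% of switches and adding five a minute would roughly give your numbers. Poor diligence wouldn't explain controls losing two switches a minute, which is most of the shrinkage.

To check, run the detector on your catch trials, ideally adding slow and fast replays, and regress detected on true rate in each group. The slope estimates the fraction caught (h), the intercept false reversals per minute (f). Corrected rate is (measured − f)/h.

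Then inspect the rivalry disagreements by duration. Shorten the smoothing only if unmatched presses cluster around short periods. If they fall where velocity hovers near zero, people may be reporting mixed percepts, so score those separately. Clean, sustained eye reversals without presses, mainly in patients, would support your coauthor, since physical reversals are easier to report.

Tune blind to group. I'd hold the rewrite and report both measures, plus corrected rates, since both show slower rivalry in patients.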